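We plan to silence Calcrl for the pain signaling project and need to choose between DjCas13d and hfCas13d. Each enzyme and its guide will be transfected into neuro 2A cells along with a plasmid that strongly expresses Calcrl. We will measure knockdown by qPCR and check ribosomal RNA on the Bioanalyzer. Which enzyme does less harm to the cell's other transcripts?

1. Don't choose by rRNA. Against abundant targets, DjCas13d dysregulates hundreds of genes with rRNA intact, though that intactness is unquantified in neuro 2A. Traces usually tie it with the much cleaner hfCas13d and, on one guide's evidence, can reverse them.
2. Include untargeted mCherry, because its loss tracks disruption when targets are overexpressed.
3. At 48 hours, confirm knockdown and measure mCherry loss against each enzyme's own non-targeting control, which sets its baseline.
4. If both silence Calcrl adequately, advance whichever loses less mCherry, and let triplicate RNA-seq decide whether it is clean.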